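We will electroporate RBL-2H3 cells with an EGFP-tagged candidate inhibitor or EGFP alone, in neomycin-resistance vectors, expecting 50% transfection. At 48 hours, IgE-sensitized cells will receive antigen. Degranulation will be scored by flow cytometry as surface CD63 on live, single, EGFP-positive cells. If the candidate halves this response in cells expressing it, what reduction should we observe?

Partial delivery always makes me ask which cells supply the signal. Cells that escape a treatment respond normally, and they mask its effect whenever their output is pooled with the rest. In a whole-well enzyme assay, your 50% reduction would shrink to about 25%. There I would recommend 0.6 mg/ml G418 from 24 to 48 hours, which can enrich these cells to nearly 90% positive.

Your measurement, however, is made cell by cell within an EGFP gate, so untransfected cells never enter the average. Expect approximately the full 50% reduction relative to the equivalently gated control. Run the experiment at 48 hours as proposed, without selection.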